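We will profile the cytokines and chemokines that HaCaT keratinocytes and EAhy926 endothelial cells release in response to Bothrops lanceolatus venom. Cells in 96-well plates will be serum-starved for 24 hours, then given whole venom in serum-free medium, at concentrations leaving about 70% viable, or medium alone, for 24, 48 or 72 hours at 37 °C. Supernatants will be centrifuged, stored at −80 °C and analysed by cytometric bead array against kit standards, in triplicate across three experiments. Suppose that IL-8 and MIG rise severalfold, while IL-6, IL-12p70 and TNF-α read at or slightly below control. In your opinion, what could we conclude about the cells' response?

The obvious reading is a selective response, with the chemokines IL-8 and MIG induced and IL-6, IL-12p70 and TNF-α unaffected.

However, the assay measures only what survives in the medium. Bothrops venom is rich in metalloproteinases and serine proteases, and here it sits with secreted cytokines for one to three days at 37 °C, without serum inhibitors or competing protein. Cytokines differ in susceptibility, so some could be induced and then destroyed while others accumulate. Kit standards never meet venom and would not reveal this. Losing about 30% of the cells could also explain a slight dip, and IL-12p70 may simply be near the detection limit.

Incubate known amounts of each cytokine with and without venom in cell-free medium for the same times, and measure recovery. Check cellular mRNA at early time points too.

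The IL-8 and MIG increases hold, and may be underestimates. The conclusion that the other three were not induced does not hold without those checks.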